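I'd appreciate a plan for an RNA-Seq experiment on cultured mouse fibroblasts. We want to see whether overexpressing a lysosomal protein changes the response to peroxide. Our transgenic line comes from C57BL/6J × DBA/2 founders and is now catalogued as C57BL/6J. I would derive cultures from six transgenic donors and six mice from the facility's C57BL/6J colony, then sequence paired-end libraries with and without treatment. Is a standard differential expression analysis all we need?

Find out the donors' Nnt genotypes before committing to those controls. C57BL/6J has a deletion in this mitochondrial redox gene, but a catalogue entry doesn't show that your line shares it. In K18-hACE2, another line with mixed founders, entire cohorts assumed to be C57BL/6J can express the supposedly deleted exon 9. Your ancestry makes the check worthwhile, because a standard analysis would attribute any background difference in peroxide response to the transgene.

Start with an ear clip from each prospective donor. Use a PCR that reports both the intact and deleted alleles, and include known DNA of each type. You can skip a donor whose parents are both verified deletion homozygotes.

If you already have RNA-Seq from any donors, you can screen them this way.

1. Copy exon 2, which both alleles keep, and exon 9 out of a full-length Nnt transcript.
2. Look for perfect 31-base matches to each exon in that donor's reads. BBDuk will do this. A pair contributes one count if either read matches.
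3. Take good evidence of both exons to mean an intact allele is present. Take abundant exon 2 without exon 9 to mean both copies are deleted.
4. Make sure an absence is informative. Scale the donor's exon 2 count by the exon 9 to exon 2 ratio from similarly prepared carrier cultures, then divide by two in case it is heterozygous. You want comfortably more than five expected pairs. Otherwise, rely on the PCR.
5. Follow any exon 9 signal with DNA confirmation of the allele and zygosity, especially a trace that could be contamination.

Finally, list genotypes by colony and transgene status. Non-transgenic littermates are useful controls in any event, since agreement at Nnt doesn't match the rest of the genome. If all donors are deleted, proceed without an Nnt term. If genotype varies independently of the transgene, model it as a covariate. If only the transgenic donors carry intact Nnt, the design is confounded, so replace the facility controls with Nnt-matched non-transgenic littermates.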